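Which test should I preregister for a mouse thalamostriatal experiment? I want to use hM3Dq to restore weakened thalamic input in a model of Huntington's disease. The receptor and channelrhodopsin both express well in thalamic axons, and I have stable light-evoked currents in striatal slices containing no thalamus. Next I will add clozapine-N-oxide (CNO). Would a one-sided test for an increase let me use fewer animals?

Use a two-sided test, because the currents could shrink. Exciting a cell body and increasing release from a terminal are different things. In the rat projection from ventromedial prefrontal cortex to basolateral amygdala, terminal hM3Dq can lower evoked currents by about a third. The evidence is narrow and labs get differing results, so you must establish the direction in your mice.

Hold cells at −70 mV in picrotoxin and adjust the light for submaximal currents near 100 pA. Give two pulses 50 ms apart every 30 seconds. After five steady minutes, add 10 μM CNO and average the last five minutes. Report 100 × (CNO − baseline)/baseline with its sign.

Also divide the second amplitude by the first. If that ratio climbs while the first current falls, release has probably decreased. Neither measure should move in channelrhodopsin-only controls.

Treat the manipulation as a candidate rescue only if transmission rises. Otherwise you could be deepening the deficit, and your one-sided test would simply return a nonsignificant result.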